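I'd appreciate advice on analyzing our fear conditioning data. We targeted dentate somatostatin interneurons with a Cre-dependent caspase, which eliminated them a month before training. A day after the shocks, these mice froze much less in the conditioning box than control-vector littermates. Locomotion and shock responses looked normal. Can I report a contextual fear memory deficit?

Yes. Calculate percent freezing per mouse, scored blind, and report the group difference with its confidence interval, alongside your histology, locomotion and shock responses.

Low freezing can mislead when cells are temporarily silenced during shocks but active at testing, because recall may require the silenced state. Reports of that effect vary, so check for it if you later use reversible inhibition. Your cells were gone during both sessions, leaving no training state to restore.

The ordinary comparison therefore stands. Call it impaired contextual fear memory, since a permanent lesion spans acquisition, consolidation and retrieval.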